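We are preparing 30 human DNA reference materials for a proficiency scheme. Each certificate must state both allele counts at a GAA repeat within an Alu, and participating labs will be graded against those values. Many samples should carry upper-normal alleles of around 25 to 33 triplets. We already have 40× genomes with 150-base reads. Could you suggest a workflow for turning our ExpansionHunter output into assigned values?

Assign values from deep long-read amplicons of all 30 materials, keeping the genomes for SNP haplotypes. Few short reads anchor across such alleles in an Alu, so most of your upper-normal samples could receive wrong values, including convincing ones.

Amplify from unique flanks, gather about 3,000 repeat-spanning nanopore reads each, and genotype with TRGT using common boundaries. Lock one basecalling model, since model choice may move counts by whole units at any depth. The offset here is unknown, so independently size a subset, including long alleles, by capillary electrophoresis before certifying anything.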